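A freshly dissected Arabidopsis embryo, laid straight onto the auxin synthesis inhibitor yucasin, can simply die, for reasons unknown. Dead tissue generates no new embryos, so the empty plate seems to prove that the hormone is indispensable.

Barium chloride is injected into mouse muscle to damage fibres and wake the resident stem cells. It kills stem cells too, and large volumes delay division among the survivors, making activation seem sluggish. The mechanisms need not match: in each case, the treatment destroys what was supposed to report its effect.

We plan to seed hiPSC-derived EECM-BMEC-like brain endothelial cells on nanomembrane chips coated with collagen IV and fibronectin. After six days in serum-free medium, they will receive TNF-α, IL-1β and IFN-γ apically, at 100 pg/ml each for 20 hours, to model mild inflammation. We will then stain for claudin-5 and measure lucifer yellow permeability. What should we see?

Here too, living tissue must come through a lengthy treatment to give an answer, and any that perishes will distort it.

- **The treatment:** yucasin and barium chloride correspond to the cytokine mixture.
- **The necessary survivors:** embryos and stem cells correspond to the monolayer.
- **The false finding:** blocked development and slow activation correspond to junctions opening under mild inflammation.

Leakage will therefore overstate what living junctions do. A recovery day saves the plant embryos, but here, as in muscle, the adjustment is to give less.

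Although 100 pg/ml sounds gentle beside customary ng/ml doses, expect holes, fewer nuclei and interrupted staining. In the one line characterised, cell loss appears by 50 pg/ml, most barriers are disrupted at 25, and 10 gives activation with little leak. This sensitivity is unexplained. Run 0, 1, 10, 25, 50 and 100 pg/ml, examining every membrane by phase contrast before fixation so that gaps cannot be blamed on staining. For mild inflammation, choose a fully covered condition near 10 pg/ml.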